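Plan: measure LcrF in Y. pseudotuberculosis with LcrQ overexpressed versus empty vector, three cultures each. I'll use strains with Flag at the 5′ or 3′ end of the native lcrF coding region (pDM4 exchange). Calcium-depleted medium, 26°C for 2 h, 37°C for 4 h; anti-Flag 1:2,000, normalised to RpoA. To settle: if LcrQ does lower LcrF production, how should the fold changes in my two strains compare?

Both strains should show about the same fold decrease, since both make LcrF from the native locus under the same regulation. A 5′ tag could alter translation initiation, and either tag could alter protein stability or detection, so absolute band intensities may differ. However, each strain is compared with its own vector control, so constant tag effects cancel. To change the ratio, a tag would have to interfere with the repression itself, and with the promoter and untranslated leader intact there is no particular reason to expect that. I therefore expect similar drops in Flag/RpoA, within the scatter of triplicate blots, even if the starting levels differ.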